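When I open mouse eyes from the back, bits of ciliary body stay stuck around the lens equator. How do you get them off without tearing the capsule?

Cut the zonules instead of pulling the ciliary body off, because they insert into the capsule and tugging tears it.

1. Keep the lens submerged in warm medium or PBS with calcium and magnesium, over a pale background so the pigment shows.
2. Grip only the ciliary tissue with fine forceps and lift it just enough to open a gap.
3. Snip through the gap with Vannas scissors, blades tangential to the lens, and work around the equator.
4. Move the lens with a wide-bore pipette.

Leave stubborn specks, which do less harm than a nick. For imaging only, trim after fixation, when the lens is firmer. If you don't need the epithelium pristine, a brief roll on lint-free tissue lifts remnants, but avoid that for culture.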